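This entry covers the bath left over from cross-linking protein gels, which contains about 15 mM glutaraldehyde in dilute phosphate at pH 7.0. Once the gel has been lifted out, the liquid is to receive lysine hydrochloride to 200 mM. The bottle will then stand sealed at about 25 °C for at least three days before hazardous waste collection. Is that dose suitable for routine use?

Keep the 200 mM dose and proceed as follows.

1. Confirm that the gel is out. Quenching speed matters when a sample can go on cross-linking, and this bottle holds no sample.
2. In the fume hood, add lysine hydrochloride from a pH 7.0 stock to a final 200 mM, and mix. In protein-free solution under these conditions, 100–200 mM reaches nearly the same final color after a day, well within the storage period.
3. Do not add more if the color is slow to appear. The salt supplied with the lysine slows color formation, making 200 mM slower than 50 mM or even 20 mM. That is why a timed quench under these conditions uses 50 mM, but nothing here depends on the first hour.
4. Seal the bottle and label it with its contents and the date. A dark color does not certify that the liquid is free of aldehyde, so it remains hazardous waste.
5. Leave it for the scheduled collection. The slow start costs nothing over three days, so use the same recipe for the next bath.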